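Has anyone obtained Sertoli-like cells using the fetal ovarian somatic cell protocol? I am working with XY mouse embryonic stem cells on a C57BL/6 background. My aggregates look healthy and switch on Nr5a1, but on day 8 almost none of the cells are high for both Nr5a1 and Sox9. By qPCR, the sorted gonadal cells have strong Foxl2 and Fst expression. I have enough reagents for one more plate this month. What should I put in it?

Nr5a1-positive cells made with that protocol adopt an ovarian identity even when they are XY, and inhibiting WNT is enough to redirect them. Your readings are therefore what I would expect from a healthy line.

Split the plate at the day 4 medium change. Give every well BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, then add IWR1 at 20 μM to half. That really is twenty micromolar. The 2 μM familiar from other protocols is tenfold below the established condition, and nobody knows the lowest dose that works.

Do not spend wells on a BMP blocker. BMP does favor the ovary in embryos, but here it is part of the gonadal induction medium, and functional Sertoli-like cells develop in it. Pushing FGF9 to 100 ng/mL is no alternative to IWR1. Retain your initial CHIR99021, and choose 10% KnockOut Serum Replacement if you can, although 15% also works.

At about day 8, look for an Nr5a1-high, Sox9-high, PDGFRα-negative population that is nearly absent from untreated wells. Check that Amh goes up as Foxl2 and Fst go down.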